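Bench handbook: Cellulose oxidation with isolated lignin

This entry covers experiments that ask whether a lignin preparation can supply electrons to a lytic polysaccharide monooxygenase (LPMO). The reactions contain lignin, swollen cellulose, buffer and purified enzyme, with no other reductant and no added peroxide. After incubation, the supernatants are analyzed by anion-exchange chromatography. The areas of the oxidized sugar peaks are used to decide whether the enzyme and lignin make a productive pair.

A quick verdict of "poor donor" can be wrong if the lignin and cellulose waited in warm buffer before the enzyme arrived. A day's wait can lower the yield even when nothing is discarded, so add all three together, freshly mixed.

1. Choose a low molecular weight lignin rich in free phenolic groups, where possible. Small soluble phenolics appear to carry electrons from the solid to the enzyme.
2. Keep weighed portions dry, and skip extra soaking or washing. The solid seems slow to replace these carriers, and washed lignin may support only traces of oxidation.
3. **Combine lignin, cellulose, buffer and enzyme in one session.** Keep both liquid and solids, and make the time from wetting to enzyme addition short and equal in every tube. If you are delayed, postpone the entire assembly. This step matters most, although it is unresolved whether waiting alters the lignin or the cellulose.
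4. Begin with 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose. Shake for 24 hours at pH 5 and 50 °C, adjusting these conditions because enzymes differ.
5. Include no-enzyme and no-donor blanks to establish background, and a 1 mM ascorbate reference to confirm activity. Expect ascorbate to give more product and some peaks of its own.
6. Test any unavoidable hold against fresh assembly in replicate, allowing equal time after enzyme addition. Divide the held blank-corrected oxidized peak area by the fresh one. Accept the hold only if the ratio is near or above one.
7. If you need to locate the donor activity, assay whole lignin, its extract and the washed solid separately.

The evidence for this timing rule is narrow, and results differ between laboratories, so check your materials as in step 6. The effects of shorter or colder holds are unknown, and the penalty may not apply with another reductant or added hydrogen peroxide.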